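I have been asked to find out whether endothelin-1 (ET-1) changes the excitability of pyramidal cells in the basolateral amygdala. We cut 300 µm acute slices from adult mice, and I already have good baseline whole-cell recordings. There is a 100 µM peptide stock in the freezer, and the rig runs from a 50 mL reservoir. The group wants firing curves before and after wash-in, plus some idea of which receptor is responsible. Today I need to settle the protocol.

The usual move would be to apply 10–100 nM, allowing for poor penetration, and keep a near-maximal dose. But my slices still contain contractile vessels, and ET-1 constricts them. From 1 nM upward, recordings destabilize, probably because the tissue moves, and spikes vanish. I could easily mistake that for powerful neuronal inhibition.

My controls would not save me. Vehicle constricts nothing, and antagonists also block vascular receptors, so an artifact could pass both tests. I need to let the vessels decide the dose.

First, I will dilute the stock serially to 100 nM. Adding 25, 50 or 100 µL to the 50 mL reservoir gives 50, 100 or 200 pM.

Next, with a fresh slice for each dose, I will image a large vessel near the pipette before and during wash-in. Any narrowing or tissue shift means going lower. I will keep the highest concentration that leaves vessels unchanged and holds series resistance within 15% of baseline for 30 minutes. That should be about 200 pM, and a modest effect is no reason to push higher.

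Then I will measure firing frequency and threshold current using 500 ms steps from 0 to 500 pA, with time-matched vehicle recordings. I expect fewer spikes and a higher threshold, but enough current should still make the cells fire.

Finally, I will test receptor dependence at that same dose. ETB is the likely mediator here, so knocking it down should remove the suppression. If I use 2 nM BQ-788 for ETB and 1 nM BQ-123 for ETA, I need each blocker alone too, since BQ-788 can raise firing by itself.

The evidence for this ceiling is thin, and the interval between 200 pM and 1 nM is uncharacterized, so my own vessel check matters. If a cell goes silent, I can suspect injury, but I cannot claim that it died.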